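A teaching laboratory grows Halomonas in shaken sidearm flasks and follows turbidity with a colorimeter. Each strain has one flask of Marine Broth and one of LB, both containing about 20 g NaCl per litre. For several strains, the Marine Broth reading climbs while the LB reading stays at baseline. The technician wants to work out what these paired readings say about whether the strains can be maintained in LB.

Turbidity rises when cells multiply, which happens only within a range of NaCl concentrations. Call the lower limit L(strain, medium), since it depends on both.

Growth in the first flask shows that L(strain, Marine Broth) is at most 2%. Inferring a missing nutrient from the second assumes that L(strain, LB) is also at most 2%. Yet the requirement is often higher in LB. The mechanism is unknown, although losing Marine Broth's other salts lowers total salinity and may contribute.

Too little salt and a missing nutrient thus give the same flat reading on any instrument. To separate them, change only NaCl:

1. Hold tryptone at 10 g/L and yeast extract at 5 g/L, and raise total NaCl to 80 g/L. Most low-salt failures should then grow.
2. Because the range also has an upper limit, retain 20 g/L as the fallback.
3. Because lag and dead inocula also read flat, allow 14 days from frozen stock and keep a Marine Broth control. Zero against each sterile medium.

Growth that persists on subculture shows that this LB suffices. Continued failure means staying with Marine Broth, with the cause still open.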